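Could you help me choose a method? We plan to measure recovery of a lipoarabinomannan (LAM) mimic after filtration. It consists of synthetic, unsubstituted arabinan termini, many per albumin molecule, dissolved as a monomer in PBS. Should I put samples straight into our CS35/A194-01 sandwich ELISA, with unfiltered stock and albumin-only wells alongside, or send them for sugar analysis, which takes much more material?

Most people would ask about antibodies sticking to the carrier, but your albumin-only wells will reveal that.

A subtler issue is that you would infer quantity from binding, which runs low whenever something obstructs the recognised site. Some membrane proteins reach the cell surface yet take up little surface label, probably because their reactive groups are tucked away.

Natural LAM has a likely obstruction in the succinate esters on its arabinan termini. Removing esters with mild alkali makes it saturate your sandwich at about 8- to 10-fold lower concentration, even though losing its anchor lipids makes it coat plastic poorly.

Your termini, however, are unsubstituted and the conjugate is unaggregated, so there is nothing to uncover. Use the ELISA on the samples as they are. Run twofold dilutions of filtrate and stock on one plate, and calculate recovery from the rising part of the curves.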